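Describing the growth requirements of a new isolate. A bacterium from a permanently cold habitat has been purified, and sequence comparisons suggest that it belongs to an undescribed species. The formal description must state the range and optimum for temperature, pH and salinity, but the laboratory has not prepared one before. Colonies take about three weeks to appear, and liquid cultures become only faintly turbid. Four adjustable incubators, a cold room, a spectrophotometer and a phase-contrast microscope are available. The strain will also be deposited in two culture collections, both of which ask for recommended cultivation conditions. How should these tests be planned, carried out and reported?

Vary one factor at a time in the best available medium, testing temperature first, then pH and salinity near the optimum. Use triplicates, uninoculated controls and a standard, actively growing inoculum, keeping everything prechilled. Allow six to twelve months.

Test approximately 0, 4, 10, 15, 20 and 25 °C, using an ice bath, the cold room and the four incubators, with temperatures logged. Refine or extend the range in a second round. Test pH 5 to 10 in half units with overlapping buffers at about 20 mM (such as MES, HEPES, TAPS and CHES), checking pH at incubation temperature before and after growth. Try 0, 0.5, 1, 2, 3, 4, 6, 8 and 10% NaCl in otherwise NaCl-free medium.

Read optical density twice weekly, using a longer light path if possible, and confirm with phase-contrast chamber counts. Define growth beforehand, for example as three doublings, and take optima from growth rates. A cold-adapted isolate may initially grow fastest at a temperature it cannot sustain, so run at least three passages at the apparent optimum, its neighbours and the upper limit, alongside your usual temperature. The optimum is the fastest temperature whose rate holds steady. Hold negatives for eight to twelve weeks and confirm the other extremes by subculture.

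Report each range and optimum with the nearest values giving no growth, plus the medium, buffers and incubation time, noting transient growth separately. Deposit early, in collections in two different countries, since publication requires their certificates. Give both the full recipe, a temperature safely below the maximum for sustained growth, a tested freezing method and a warning that colonies take three weeks.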